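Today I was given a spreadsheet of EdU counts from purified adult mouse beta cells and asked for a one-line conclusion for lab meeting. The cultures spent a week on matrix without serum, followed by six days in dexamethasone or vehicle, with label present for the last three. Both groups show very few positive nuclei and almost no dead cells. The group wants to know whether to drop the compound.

Flat counts like these can come from an inactive drug or from living cells that have stopped responding. Adult rat beta cells can lose their glucocorticoid response by day 6, whereas dosing begun by day 3 works and keeps working if continued. That is unproven in mouse, so I need to check.

I will split fresh preparations between day 1 and day 7 starts, each with six days of drug, a final 72-hour pulse and age-matched vehicle. An early-only response would confirm a timing effect. My slide will read, "The day 7 start gave no increase and is inconclusive."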